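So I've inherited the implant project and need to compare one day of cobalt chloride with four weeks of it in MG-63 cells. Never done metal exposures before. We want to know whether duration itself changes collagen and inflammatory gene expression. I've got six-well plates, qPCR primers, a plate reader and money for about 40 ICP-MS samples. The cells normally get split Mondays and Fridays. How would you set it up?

I'd run everything for four weeks and give the one-day exposure during the final 24 hours, so all cells are harvested together at the same passage. Use untreated, acute and continuous groups, plus a fourth exposed for three weeks and washed out for one to test reversibility. Do three independent runs, staggered by a week.

First, spend a week testing 0, 5, 10, 25, 50 and 100 µM with a resazurin assay, checked against cell counts. Choose the highest dose that leaves growth near normal, probably around 10 to 25 µM. Make a filter-sterilised 100 mM stock of cobalt chloride hexahydrate (23.8 mg/mL in water), weighing it in a fume hood because it is a carcinogen and sensitiser.

Split Mondays and Fridays, reseeding equal numbers into fresh cobalt and recording doublings. Keep one serum lot throughout. On the last Monday, seed about 100,000 cells per well, change everyone's medium on Wednesday, starting the acute exposure then, and harvest on Thursday. Collagen expression is sensitive to density and ascorbate, so match both.

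For each group, allow one well for RNA, one for counting and three pooled for ICP-MS. Wash the metal wells twice with cold PBS containing 1 mM EDTA, then with plain PBS. Twelve samples cover the main experiment. Spend roughly six on a pilot, six on blanks and spikes, and four on medium. Use six more for acute exposures at two extra doses in each run, with matching RNA, leaving six spare. Those extra doses matter because chronic cells may simply hold more or less cobalt, and a difference at similar cellular cobalt is much better evidence for duration itself.

With chromate, repeatedly split cells can settle below their one-day metal content despite fresh dosing. Cobalt may differ, so let the pilot decide whether the extra doses go up or down. Measure untreated cells, continuous exposure at one and two weeks, and 24 hours at a quarter, one and two times your dose, matching density and time since feeding. Then bracket the acute dose that gives the chronic level.

Measure COL1A1, MMP1, IL6 and CXCL8, with VEGFA to check the hypoxia-like response. Validate two reference genes, such as RPLP0 and TBP, and avoid GAPDH, which cobalt can induce. Compare acute with chronic directly on delta Ct values, treating each run as one replicate.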